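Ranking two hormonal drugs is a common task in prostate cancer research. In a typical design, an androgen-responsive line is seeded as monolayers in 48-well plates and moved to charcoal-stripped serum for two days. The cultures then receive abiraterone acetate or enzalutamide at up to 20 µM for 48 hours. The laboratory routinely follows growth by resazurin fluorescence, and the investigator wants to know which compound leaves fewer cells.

Base the ranking on DNA content or direct counts. Under these conditions, either compound can drive fluorescence upward with dose while DNA and ATP are unchanged or slightly lower. The signal is the product of cell number and dye reduction per cell, and both drugs appear to raise the second factor. Taken alone, it can make an inhibitor look like a stimulant. Validate the dye for each drug and culture format as follows.

1. Find the linear range by varying cell number and incubation time. For monolayers, begin with 3% reagent for two hours. Spheroids need a starting time of three hours.
2. Prepare vehicle controls in complete and stripped serum. Stripping itself lowers fluorescence, ATP and DNA, so use the stripped-serum vehicle as the reference for drug effects.
3. Add cell-free wells containing drug and dye. These detect direct chemical interference, but neither a clean blank nor a linear curve from untreated cells shows that treated cells reduce dye normally.
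4. At every dose, measure resazurin, DNA and ATP in matched wells, and examine morphology. This is the essential step, because it separates more cells from more signal per cell.
5. Subtract blanks, divide each readout by its vehicle value, and calculate R = relative fluorescence / relative DNA. The dye overstates DNA-estimated cell number by 100 × (R − 1) percent.
6. When R exceeds one consistently across independent experiments, describe the result as greater reducing activity per unit DNA. Reserve claims of growth for rising DNA or counts, and test any claim of death with a dedicated assay.

Support for this pattern is narrow, coming from a single laboratory and closely related cells, so run a pilot with your own line, serum and timing. It should not be assumed for spheroids. Cytoplasmic reductases are a possible cause, but this is unproven.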